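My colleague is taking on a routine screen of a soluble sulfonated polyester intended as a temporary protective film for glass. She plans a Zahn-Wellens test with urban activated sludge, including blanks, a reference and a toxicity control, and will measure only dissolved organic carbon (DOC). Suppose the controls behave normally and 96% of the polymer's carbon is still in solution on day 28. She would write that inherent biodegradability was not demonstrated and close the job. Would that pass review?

DOC falls whenever carbon leaves solution, whether through mineralization or by some other route. DOC loss can therefore overstate biodegradation. In urban sludge, a soluble sulfonated polyester can pass the 3-hour adsorption check and exceed 70% removal while only about a third biodegrades, so a claimed pass for such a polymer needs oxygen uptake behind it.

Here, however, 96% of the carbon remains dissolved. There is no substantial loss to explain. Adsorption, precipitation and uptake into cells would all lower DOC, as would mineralization, and none of them can have happened to carbon that is still in the filtrate. Her usual procedure and her reading are right.

1. She should wash the sludge and suspend it in mineral medium, adding polymer to give 2.5–4 mg solids per mg DOC.
2. She should run her planned sludge blanks, reference and toxicity control alongside the test vessels. The reference shows that the sludge is active, and the toxicity control shows whether the polymer inhibits it.
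3. She should aerate and mix the vessels for 28 days at the guideline temperature, in darkness or diffuse light, maintaining pH and replacing evaporated water as usual.
4. She should measure filtered DOC at the start, at 3 hours, at intervals and at the end, subtracting the corresponding blank each time.
5. She should compare the 3-hour value with the dose for the standard adsorption check, then calculate removal as 100 × (1 − final corrected DOC / corrected DOC at 3 hours).

On the supposed readings, removal is at most about 4%, far below the 70% threshold, and the normal controls rule out inactive or inhibited sludge. I would approve the report as drafted. She should state that inherent biodegradability was not demonstrated under the test conditions, give the removal figure and close the job.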